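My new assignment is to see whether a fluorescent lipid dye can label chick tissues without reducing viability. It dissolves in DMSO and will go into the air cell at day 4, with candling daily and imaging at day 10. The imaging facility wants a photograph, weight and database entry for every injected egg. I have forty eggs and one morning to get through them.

My records must not keep a dosed egg standing. A few minutes blunt end up is said to increase deaths, perhaps because the embryo sits immediately under the solvent, and I could wrongly blame the dye.

I will weigh and photograph beforehand. For each egg, injection, sealing and laying it flat will be one uninterrupted action, finished before I type anything or start another. Incubation will continue with the eggs lying flat.

Since this advice lacks controlled testing, I will check my technique by candling DMSO-only eggs alongside undosed ones.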